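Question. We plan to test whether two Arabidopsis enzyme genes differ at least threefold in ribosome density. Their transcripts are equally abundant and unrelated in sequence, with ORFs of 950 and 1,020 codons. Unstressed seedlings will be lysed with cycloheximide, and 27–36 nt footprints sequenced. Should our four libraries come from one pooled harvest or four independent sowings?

Model answer. Reads mapping to the wrong gene are no concern, because the sequences are unrelated.

The plan compares two regions through one size filter, which distorts a ratio when the regions lose different shares of their signal. Here the gel excludes footprints of about 21–25 nt, attributed to ribosomes with vacant A-sites. These can be enriched around starts and stops, so a short upstream ORF is probably undercounted against its main ORF. Labs' results are mixed, and anyone making that comparison should check it in 20–38 nt libraries.

These ORFs, however, are both about a thousand codons long. The first 25 codons and the stop make up only about 3% of each, and there is no stress to induce additional pauses.

Keep the 27–36 nt cut and use four independent sowings, which capture biological variation. Calculate the ratio of per-codon densities in each, and compare its confidence interval with the threefold threshold.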